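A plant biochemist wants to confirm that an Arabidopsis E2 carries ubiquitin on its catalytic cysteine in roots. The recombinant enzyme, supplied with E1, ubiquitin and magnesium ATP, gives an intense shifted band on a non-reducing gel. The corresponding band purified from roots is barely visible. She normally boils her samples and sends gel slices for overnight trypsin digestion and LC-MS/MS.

Could her routine reveal the recombinant site?

Yes. Enough abundant thioester can persist for identification. She should omit thiols and iodoacetamide and search cysteine for 114.0429 Da.

How can she verify survival?

Little evidence exists, so she should process the charged enzyme and its active-site serine mutant beside ATP-free controls.

What should change for roots?

Scarce conjugate leaves no room for heat losses, so she should use room-temperature SDS. A blank result could reflect alkaline hydrolysis even with successful controls. A brief pH 5 digest, tested on those controls, is worth trying.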